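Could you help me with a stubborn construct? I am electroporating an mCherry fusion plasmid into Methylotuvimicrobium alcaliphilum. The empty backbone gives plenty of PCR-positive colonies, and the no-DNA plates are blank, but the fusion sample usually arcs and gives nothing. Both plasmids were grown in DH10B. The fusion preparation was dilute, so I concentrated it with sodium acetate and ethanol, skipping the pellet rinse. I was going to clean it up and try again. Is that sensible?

Yes, go ahead. Empty plates in this species can result from making plasmid in E. coli that lacks Dcm methylation, such as JM110 or BL21, and then the DNA needs remaking in another host. Yours came from DH10B, which is Dam⁺ Dcm⁺, so that concern does not apply. Your backbone also establishes well in these cells. Arcing after an unrinsed precipitation points to ordinary salt carryover.

1. Desalt the fusion plasmid on a cleanup column and elute it in a small volume of water.

2. Measure its concentration again and run a diagnostic digest to check that it is intact.

3. Pulse equal masses of fusion and backbone in equal small volumes, using one batch of washed cells and your existing settings. Include the no-DNA control.

4. Check that the arcing has stopped and that the time constants are similar.

5. Recover and plate as before, then verify colonies by PCR.

If the pulse is normal and still only the backbone gives colonies, look next at the insert, including whether its expression burdens the cells.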